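When comparing ignition delays among grasses with an epiradiator, the natural approach is to drop the leaves onto the hot silica disc and time the first flame. On a 500 W epiradiator, however, grass leaves placed directly on the disc ignite instantly, leaving no delay to compare between species. This rests on informal observation, so it is less certain than a timed comparison. A likely but unproven explanation is that the disc heats the leaves too strongly, although contact with the hot silica may itself trigger ignition. Don't assume that turning down the power or using thicker leaves will restore a delay.

Holding the leaves just above the disc works. Fix a 2-mm wire mesh 1 cm above the surface, with a thermocouple reading of 370–400 °C at the empty mesh and a vertical airflow of 0.1 m/s. Use 0.2 g of leaves cut into 2-cm segments, as smaller samples may fail to ignite. Film at 25 frames per second and count the frames from placement to first flame. Expect delays of roughly one to four seconds, with measurable differences among species. This setup works for both fresh and dried leaves of a wide range of South African grasses collected in the fire season. How well it carries over to other fine fuels, heater powers, mesh heights or airflows, or to tests with a pilot flame, isn't established.

Leaf moisture lengthens the delay on the mesh and accounts for much of the difference among species. Expect fresh leaves to take about 40% longer to ignite than dry ones on average, and several times as long in very wet species. To separate out this effect, test fresh leaves, kept sealed for at most 48 hours, alongside leaves from the same plant dried at 70 °C for at least 48 hours, and subtract the dry delay from the fresh one. A higher ratio of leaf surface area to volume does not reliably predict faster ignition among these grasses on the mesh. Don't assume that mesh delays measure how readily whole plants ignite or how fast real fires travel.

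Before the main experiment, film about five 0.2 g samples each of your driest and wettest leaves, both on the bare disc and on the mesh. Direct contact is still suitable if it gives repeatable delays that clearly exceed the time it takes to place a sample. If the leaves flame as soon as they touch the disc, run your species comparison on the mesh 1 cm above it.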